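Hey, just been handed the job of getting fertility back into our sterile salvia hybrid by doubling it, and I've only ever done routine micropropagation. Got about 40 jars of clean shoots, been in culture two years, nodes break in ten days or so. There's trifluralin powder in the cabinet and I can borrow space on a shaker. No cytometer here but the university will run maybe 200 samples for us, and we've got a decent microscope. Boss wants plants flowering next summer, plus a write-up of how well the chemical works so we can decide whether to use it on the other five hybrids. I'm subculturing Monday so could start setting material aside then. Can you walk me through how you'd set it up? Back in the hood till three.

I'd run a small dose trial that also produces your plants. On Monday, bulk up for about 360 nodes in a month.

- Dissolve trifluralin in DMSO in a fume hood, and store it dark.
- Try 0, 10, 30 and 90 µM for 24 or 48 hours in liquid medium at 100 rpm, all with 0.5% DMSO.
- Use one 15-node flask per combination, repeated on three dates for proper replication.
- Rinse three times, plate and score survival at four weeks.
- Subculture twice, then send about 140 randomly chosen shoots, one per original node and 35 per dose. Include the zero dose, since the soak alone may occasionally give tetraploids or mixoploids. Save 60 samples for a few stock shoots, retests and extra candidates with large stomata.

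Report tetraploids per shoot tested, and multiply by survival to estimate yield per node treated. Credit a low yield to trifluralin only if it clearly exceeds the zero dose. Wean by early spring alongside diploids, then check pollen staining and seed set, since doubling doesn't guarantee fertility.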